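When something is missing from a sample, who removed it? Researchers imaging antibody fragments on an influenza vaccine protein can overlook sites that vaccination really boosted. Antibodies recalled from an older strain may hold the new protein feebly, and their fragments possibly drop away while the sample is being purified.

Bacteriologists face a related puzzle. They treat cells with a protein-digesting enzyme and assume that whatever vanishes was outside. In leaky cells, internal proteins vanish too, although an anchored control may persist, perhaps because it is less accessible.

The mechanisms differ, but in both cases a loss during processing gets read as biology.

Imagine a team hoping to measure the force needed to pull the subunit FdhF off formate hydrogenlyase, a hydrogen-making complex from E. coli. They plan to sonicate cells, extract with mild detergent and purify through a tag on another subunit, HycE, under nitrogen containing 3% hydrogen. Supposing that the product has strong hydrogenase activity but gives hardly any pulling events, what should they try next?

Their experiment, too, examines only what processing leaves behind. FdhF is like the feebly held antibody fragment, and the activity reading offers the same false comfort as the anchored control. They might declare the bond too weak to measure when there was nothing left to pull.

Neither comparison supplies the fix, which is peculiar to this enzyme. Purifying under hydrogen protects activity yet loses practically all FdhF, and changing the lysis method doesn't help. Purifying in air retains some, despite injuring the nickel–iron catalytic site. The explanation remains uncertain. The team should repeat the preparation in air from cell breakage onward, confirm FdhF by mass spectrometry, and report any forces as those of the air-exposed complex.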